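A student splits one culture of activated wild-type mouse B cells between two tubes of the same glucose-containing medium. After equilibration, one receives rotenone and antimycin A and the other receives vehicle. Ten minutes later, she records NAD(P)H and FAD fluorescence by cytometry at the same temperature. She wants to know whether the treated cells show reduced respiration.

Question 1. What would a rushed answer get wrong?

It might predict a higher FAD/(NAD(P)H+FAD), borrowing from chronic mitochondrial DNA defects, in which activated B cells can retain resting NAD(P)H levels. Reports of that reversal are mixed, so check it against oxygen consumption when studying mutants.

Question 2. Does that concern apply here?

It does not. These cells activated normally and were inhibited for only ten minutes.

Question 3. How should she proceed?

She should calculate the ratio from each tube's medians and read it conventionally. Higher NAD(P)H and a lower ratio than vehicle indicate inhibited respiration.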